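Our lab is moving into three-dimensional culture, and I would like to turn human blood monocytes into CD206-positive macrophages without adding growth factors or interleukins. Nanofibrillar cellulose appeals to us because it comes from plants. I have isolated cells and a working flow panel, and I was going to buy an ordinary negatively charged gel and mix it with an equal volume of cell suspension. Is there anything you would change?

I would change both the gel and the mixing. Ask specifically for phosphorylated fibrils at 0.5%. Ordinary anionic products are mostly carboxylated, and at comparable stiffness you should expect only about 40% positive cells, against roughly 80% with phosphate. Sulfate is weaker again. Equal-volume mixing would halve your solids, so combine 10× PBS with sterile gel at 1:19, then concentrated cells with that at 1:20. Overlay medium and stain after six days. Few donors and only one phosphorylated material support this, so check your batch against same-donor unstimulated and M-CSF/IL-4 wells.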